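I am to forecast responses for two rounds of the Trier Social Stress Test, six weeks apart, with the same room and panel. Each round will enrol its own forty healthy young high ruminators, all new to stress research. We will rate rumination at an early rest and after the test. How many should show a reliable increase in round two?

Two rounds make me think of repetition, and a familiar challenge often does less than a new one. Poorly coordinated mice can match normal ones on a rotating rod after earlier sessions, possibly through practice. In high ruminators who retake the Trier test, reliable increases over early rest can drop from roughly 40% to 2%, although heart rate and distress still rise.

But that requires the same person to be tested twice. Here only the panel returns, and every volunteer has a first exposure. I will pencil in about 40% for each round, or sixteen people, as a rough figure, and run both as planned without discounting the second.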